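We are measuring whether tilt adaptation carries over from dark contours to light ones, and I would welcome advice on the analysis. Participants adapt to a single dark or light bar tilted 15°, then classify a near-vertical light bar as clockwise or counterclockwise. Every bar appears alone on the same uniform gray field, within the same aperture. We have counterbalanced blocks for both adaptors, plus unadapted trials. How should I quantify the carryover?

Most people would subtract baseline subjective vertical from its adapted value and compare the two adaptors, and that is right here. It becomes misleading when the background changes along with the contour, as when an adaptor full of inducing lines precedes a bar on gray. Your bars all share one field and aperture, so the backgrounds already match and you need no additional displays.

For each participant, fit P(clockwise) = 1/(1 + exp(−a(x − b))) separately to the unadapted, dark-adaptor and light-adaptor trials, with x as test angle. Subtract the unadapted b from each adapted b, signing the result so that repulsion is positive. Inspect the fits and their slopes to make sure that your angles span the transition.

Report both aftereffects and their within-participant difference with confidence intervals. If the light-to-light effect is comfortably above zero, you can also divide the dark-to-light effect by it to express proportional transfer. A reliable dark-to-light shift supports orientation mechanisms that are at least partly shared across polarities.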